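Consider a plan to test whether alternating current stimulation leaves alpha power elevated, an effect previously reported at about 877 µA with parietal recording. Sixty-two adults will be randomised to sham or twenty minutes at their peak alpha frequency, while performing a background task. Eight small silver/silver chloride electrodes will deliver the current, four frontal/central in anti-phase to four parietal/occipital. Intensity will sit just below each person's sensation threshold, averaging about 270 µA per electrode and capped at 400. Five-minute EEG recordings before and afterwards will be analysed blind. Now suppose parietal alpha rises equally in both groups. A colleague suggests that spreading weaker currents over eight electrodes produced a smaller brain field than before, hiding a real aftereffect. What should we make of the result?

Your EEG measures synchronised cortical activity, and alpha commonly grows as people tire or settle into a monotonous task. With no stimulation aftereffect at all, you would expect just this equal rise in both groups. That drift could hide an effect if alpha reached a ceiling, but an ordinary session gives little reason to expect one, and recording after the current stops avoids the stimulation artefact.

Your colleague's suggestion depends on comparing 270 with 877 µA, but the first figure is per electrode. Four electrodes in phase deliver about 4 × 270, or 1,080 µA, which returns through the other four. Assuming both figures use the same amplitude convention, your total is roughly a quarter higher than the earlier one. The skull and scalp blur the contributions of neighbouring electrodes, so their fields largely add in the brain, much as under a larger pad. Placement does affect field direction and scalp shunting, but your posterior group lies over the region of interest. The geometry would have to lose about a fifth of the field per unit current just to reach parity, and much more to make this a substantially weaker dose. A head model could check that, but the currents don't suggest it.

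I would read this as a real failure to find the aftereffect at a broadly comparable dose, with the shared rise most likely reflecting time on task. Report the confidence interval for the group difference, because about 31 people per arm weighs against a large effect while leaving a small one possible.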